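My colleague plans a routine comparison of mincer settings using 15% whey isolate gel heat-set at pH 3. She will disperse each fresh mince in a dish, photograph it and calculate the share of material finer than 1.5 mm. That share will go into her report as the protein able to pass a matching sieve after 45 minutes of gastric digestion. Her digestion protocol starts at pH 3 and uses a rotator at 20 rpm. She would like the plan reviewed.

Images of diluted, undigested mince overstate how much of this gel passes during a tumbled digest. Even when it looks mostly fine enough, about one fifth of its nitrogen is retained at 30 to 90 minutes, whereas gel set at pH 5 with a similar mean size all passes.

She should therefore sieve duplicate digests for each setting, covering early times as well as her 45 minutes. Each needs the same small water rinse, and aliquots should be weighed promptly. Percentage passage is filtrate nitrogen, less a blank for enzyme and fluids, divided by fresh mince nitrogen and multiplied by 100.

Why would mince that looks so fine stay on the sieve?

The cause has not been settled. It looks sticky and leaves clumps, so fragments may be adhering, but that rests on appearance. Slowly eroding oversized pieces are another possibility. Passage after gentle dispersal would suggest clumps, although handling can also break brittle fragments.

I would approve the plan once sieving is added. Wherever it contradicts her images, she should report measured passage and name her digestion method.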